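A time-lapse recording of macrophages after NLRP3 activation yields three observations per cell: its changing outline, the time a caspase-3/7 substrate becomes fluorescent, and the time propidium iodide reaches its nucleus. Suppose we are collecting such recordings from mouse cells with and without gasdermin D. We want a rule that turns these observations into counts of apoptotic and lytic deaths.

An outline reflects both the death program and the stimulus. Apoptosis shrinks and fragments a cell, while pyroptosis swells it. Nigericin also transports ions, which probably explains why it can swell gasdermin D-deficient cells whose apoptotic caspases are active. Both programs then yield similar outlines. It follows that we should use 5 mM ATP, which leaves shrinkage visible, and identify its receptor-driven blebbing with an NLRP3-inhibited control.

Next, both programs cleave the substrate, so fluorescence alone cannot separate them. Their order of events differs, however. Apoptotic caspases act behind an intact membrane, whereas pyroptotic cells leak at about the time their signal appears. We therefore define:

Lag = propidium iodide onset − substrate onset.

Slow substrate entry and frame spacing blur this quantity, so wild-type lags must define the range treated as zero. A lag above that range with shrinkage and fragmentation implies apoptosis. A lag within it with swelling implies primary lysis. Other combinations remain ambiguous.

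The premise about nigericin has mixed support across laboratories. Test it by comparing shapes and caspase-3/8 cleavage under each stimulus.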